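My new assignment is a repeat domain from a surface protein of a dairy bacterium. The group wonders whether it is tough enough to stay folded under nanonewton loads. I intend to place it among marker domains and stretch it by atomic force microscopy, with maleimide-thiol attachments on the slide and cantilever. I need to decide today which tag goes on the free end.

Most people would try SpyTag first, trusting a covalent bond to hold longest. Yet on these anchors, bench experience puts its maximum force below that of reversible Fgβ/SdrG, which clears 2 nN. The comparison involves different polyproteins and tip proteins, so I can't blame the bond itself. It also comes from GB1 and Cpe0147 C1 constructs, which means I should check with my dairy domain. Early detachment would leave my question unanswered. I'll clone Fgβ onto the end, put SdrG on the cantilever, and measure my usable range in a pilot.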